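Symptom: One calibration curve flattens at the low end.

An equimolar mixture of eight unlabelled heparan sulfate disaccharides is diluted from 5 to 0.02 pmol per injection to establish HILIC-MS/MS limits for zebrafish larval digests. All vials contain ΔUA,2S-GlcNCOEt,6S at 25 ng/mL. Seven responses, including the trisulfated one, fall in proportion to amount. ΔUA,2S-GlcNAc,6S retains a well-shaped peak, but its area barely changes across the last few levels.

Likely cause: The internal standard is contributing signal to the analyte it most resembles. This can raise the amount needed roughly tenfold, although evidence is limited and the effect may vary by lot and instrument. Tuning for stronger ionisation is unlikely to help, because it boosts the background too.

Confirm: Before any concentrated standard, inject plain solvent and replicate blanks containing only internal standard at 5, 12.5 and 25 ng/mL. Monitor every analyte. A peak that grows with the spike implicates the standard.

Remedy: Compare that peak with authentic ΔUA,2S-GlcNAc,6S.

- If retention and fragment ratios match, suspect an impurity. Use less spike, another lot or another standard. Higher resolution cannot separate identical molecules.
- If it tracks the internal standard's retention, suspect co-isolation or an in-source product. Adjust the isolation window, fragments or gradient.

Verify: Recalibrate with the smallest spike that gives precise areas, matched in all vials. Estimate detection and quantification limits as 3.3s/slope and 10s/slope, where s is the standard deviation of the analyte-to-standard area ratio in spiked blanks. Confirm both with replicate low standards.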